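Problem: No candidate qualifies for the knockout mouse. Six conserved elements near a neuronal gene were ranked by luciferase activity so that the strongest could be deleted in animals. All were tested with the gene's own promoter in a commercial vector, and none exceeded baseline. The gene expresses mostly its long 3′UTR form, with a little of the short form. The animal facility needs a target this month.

Remedy: Repeat the ranking before ordering mice. If the vector uses SV40 polyadenylation, its nearly complete processing can mask elements that aid cleavage at a weak site. Assay each element and the promoter-only control with SV40 and, separately, with about 100 base pairs covering the gene's proximal site in its place. A gain confined to the proximal version suggests improved processing, which reduced read-through would support. This mechanism is sparsely documented, so first delete promising elements in cultured neurons. Score isoform proportions and total mRNA before and after stimulation, since totals alone may miss the phenotype.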